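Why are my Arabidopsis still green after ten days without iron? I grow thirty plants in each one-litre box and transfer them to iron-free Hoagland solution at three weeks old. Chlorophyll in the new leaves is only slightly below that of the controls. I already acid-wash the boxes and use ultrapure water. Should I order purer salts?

Try two plants per box first, or ten at most. Yellowing appears to depend partly on manganese and zinc, which iron-hungry roots import through transporters such as IRT1. Each plant's share is concentration × volume ÷ plant count, so thirty plants get little apiece and can stay green without containing more iron. Purer salts would not fix that. Keep both metals at full strength, since diluting them together also relieves chlorosis, and thin your controls equally. The evidence is limited, so confirm by comparing new-leaf chlorophyll at a few densities.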